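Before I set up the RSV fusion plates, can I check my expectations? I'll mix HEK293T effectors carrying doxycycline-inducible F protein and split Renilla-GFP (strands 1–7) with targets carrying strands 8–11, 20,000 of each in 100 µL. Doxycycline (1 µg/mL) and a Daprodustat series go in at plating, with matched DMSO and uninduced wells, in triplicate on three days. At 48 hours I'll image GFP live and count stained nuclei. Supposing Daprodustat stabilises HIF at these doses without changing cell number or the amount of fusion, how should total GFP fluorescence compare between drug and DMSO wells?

Total GFP should be about the same in the Daprodustat and DMSO wells, with both well above the uninduced background.

The two reporter fragments sit in separate cells and are dark on their own. They only assemble once F protein has fused an effector with a target and their cytoplasms mix. The signal therefore depends on how much fusion occurs and how much reporter those cells contain. You've supposed that fusion and cell number are unchanged, which leaves the question of whether the drug could change the brightness obtained from a given amount of fusion.

The route I'd think about first is oxygen, because GFP needs it to form its chromophore, and real hypoxia can dim the signal. But Daprodustat stabilises HIF by inhibiting prolyl hydroxylases, and it leaves the oxygen in the medium available. If anything, HIF tends to reduce cellular oxygen consumption. Chromophore formation needs neither those enzymes nor iron, so it should proceed normally. There's also no particular reason for the drug to obstruct the tight association of the fragments or to fluoresce appreciably in the GFP channel.

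Could it change how much of each fragment is made? HIF mainly activates genes with hypoxia response elements, and ordinary constitutive expression constructs aren't built around those. A large general fall in protein synthesis lasting 48 hours would also be expected to slow HEK293T growth, yet your nuclear counts would be unchanged. Small shifts in expression are possible, but I wouldn't expect them to alter the comparison.

So I'd expect a flat dose series, with background-subtracted GFP at roughly 100% of matched DMSO, within your well-to-well and day-to-day scatter. Normalising to nuclei should give the same picture.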